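A microbiologist would naturally assume that a zone cleared by antibiotic, still empty after two days, contains no resistant mutants. For many drugs that is long enough. Under sulfonamides, however, resistant laboratory E. coli grow so slowly that plates should be kept for about a week.

Likewise, toads offered clean and pesticide-treated sand can show no preference in an hour, yet clearly favour the clean side over a day. Adding animals does not help. Both tests close before their subjects have had time to respond.

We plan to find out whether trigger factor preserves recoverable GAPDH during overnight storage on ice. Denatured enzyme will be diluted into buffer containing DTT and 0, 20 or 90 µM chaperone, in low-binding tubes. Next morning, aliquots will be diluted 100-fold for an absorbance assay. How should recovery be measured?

Here the treatment could affect how soon the response appears, as well as its size, and an early reading confuses the two. Like the drug in the agar, trigger factor remains present during the test. Bound subunits can be almost fully folded, but rebinding postpones their assembly into active tetramers, sometimes beyond ten minutes. Initial rates therefore miss more enzyme at higher chaperone concentrations, and a useful preservative could look harmful. Measure the rate after the lag, as follows.

1. Keep enzyme amount and dilution constant, and provide enough substrate to outlast the delay.
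2. Pilot the 90 µM sample, reading at once and every 10–15 seconds. Try 30–60 minutes, and continue until the slope stops increasing.
3. Fit the steepest sustained linear segment of each trace.
4. Express its slope as a percentage of the native enzyme's, after subtracting the blank from both. If substrate depletion or product buildup cuts the acceleration short, report a lower bound.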